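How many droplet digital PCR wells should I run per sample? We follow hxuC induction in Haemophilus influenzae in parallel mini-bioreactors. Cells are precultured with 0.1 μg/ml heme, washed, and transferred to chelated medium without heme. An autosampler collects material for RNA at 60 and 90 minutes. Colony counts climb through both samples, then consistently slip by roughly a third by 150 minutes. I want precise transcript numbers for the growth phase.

Best answer: The slip in counts after your last sample is what matters here. It suggests that the preculture supplies too little heme for this strain. Reserves probably run short before colony numbers fall, so RNA can be erratic even at the top of the curve. Digital PCR will faithfully count whatever each extract contains, and extra wells cannot remove variation between cultures.

Before choosing a well number, repeat the two-hour preculture at several heme concentrations, including 0.1 and 2 μg/ml. Wash and deplete as before, plating every 30 minutes through 150. Compare total RNA and hxuC copies from independently seeded vessels at both 60 and 90 minutes. The onset of the problem is poorly defined, so the earlier sample needs checking too.

Confirm that hxuC, hitA and tbp1 go up on depletion and down on restoring iron and heme, while ompP2 holds level. Adopt the lowest concentration that also keeps counts up and yields consistent. Sensitive strains generally need about 2 μg/ml, but verify that in your reactors.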